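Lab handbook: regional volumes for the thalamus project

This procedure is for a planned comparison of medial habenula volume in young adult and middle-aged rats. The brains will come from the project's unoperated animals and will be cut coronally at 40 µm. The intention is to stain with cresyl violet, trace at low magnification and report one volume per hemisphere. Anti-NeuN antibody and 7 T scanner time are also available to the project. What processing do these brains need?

Extra methods matter when the object being measured is an NMDA lesion. In rat midline thalamus, low-power cresyl violet tracing gives about half the lesion volume found with NeuN, while a one-hour T2 scan detects failed infusions but greatly exaggerates size. Those results differ between labs and need a local check in lesion work. These rats, however, have had no surgery. There is no infusion to screen and no edge of neuronal loss to find, and the densely packed medial habenula stands out sharply in cresyl violet.

1. Fix and process all brains alike, mixing the ages within each batch. Unequal shrinkage would otherwise look like an age effect.
2. Collect sections in order through the whole nucleus, and record any that are lost. The calculation depends on known spacing.
3. Choose one of the first four sections at random, then take every fourth. This gives every level the same chance of being sampled.
4. Mount the sections, stain with cresyl violet, differentiate, dehydrate, clear and coverslip. Keep the timings constant so that contrast is comparable.
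5. Code the slides, so that knowledge of age cannot influence the tracing.
6. Calibrate the image scale and outline the nucleus on each side at low magnification. Use an atlas and one written boundary rule, so that all tracers include the same tissue.
7. Sum the areas in mm² for each side and multiply by 0.16 mm, the distance between sampled sections. The product is the volume in mm³.
8. Calculate the coefficient of error, and add intervening sections if it exceeds 7%, adjusting the spacing in the formula. This keeps sampling noise small.
9. Compare the ages with the rat as the unit of analysis, since its two hemispheres are not independent.

Go ahead with cresyl violet alone, and book neither antibody staining nor scans.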